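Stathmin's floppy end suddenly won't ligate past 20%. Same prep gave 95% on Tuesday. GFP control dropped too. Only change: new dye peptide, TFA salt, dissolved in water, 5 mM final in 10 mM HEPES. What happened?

The new peptide has most likely acidified your reaction. TFA salts often carry residual acid, and at 5 mM peptide that can overwhelm 10 mM HEPES. Sortase slows sharply at low pH, which would explain why GFP dropped too.

Spot a couple of microlitres of the complete reaction on pH paper. If it reads below about 7:

1. Bring the peptide stock to about pH 7 with small additions of NaOH. Avoid overshooting, since some dyes degrade in base.
2. Raise the reaction buffer to 100 mM HEPES, pH 7.5, keeping salt and calcium as before.
3. Recheck the pH with everything added, then repeat the GFP control, alongside the old peptide if you have any.

You can probably also drop to 0.5 to 1 mM peptide, which is usually plenty for 20 to 50 µM protein and saves dye.

If the pH is fine, or correcting it doesn't help, suspect the peptide itself. Spin the reaction and look for a coloured pellet, which would call for less peptide or 5 to 10% DMSO. Then check the mass and synthesis specification, because an N-terminal glycine blocked by dye, acetyl or leftover Fmoc cannot react, and that batch would need replacing. Your stathmin prep is very likely fine.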